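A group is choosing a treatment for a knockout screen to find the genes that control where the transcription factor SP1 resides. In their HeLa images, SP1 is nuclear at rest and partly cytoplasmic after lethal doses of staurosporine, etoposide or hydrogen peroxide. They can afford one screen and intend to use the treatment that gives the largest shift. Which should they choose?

Start from what produces the signal. With background-subtracted, integrated cytoplasmic and nuclear intensities C and N, the cytoplasmic fraction is f = C/(C+N). Protein can leave through a selective route or through general release, so under treatment t, roughly:

Δf(SP1, t) = S(t) + G(t).

One measurement cannot determine two unknowns. The largest shift could be entirely G, and that screen would recover general death genes. Replicates only sharpen the sum, while a death inhibitor can reduce either term.

A soluble nuclear protein of similar size that lacks the selective route supplies a second equation:

Δf(comparator, t) ≈ G(t).

Because G depends on t, image the comparator under all three treatments, matching cells, labeling and times before rupture. Use a paralog unless it shares the regulation. Proteins need not escape equally, so avoid treating subtraction as exact, and judge each shift against variation among untreated replicates.

Choose a treatment that moves SP1 while the comparator stays nuclear, and confirm by fractionation. If all three move both proteins, none yet justifies a screen for SP1-specific control.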